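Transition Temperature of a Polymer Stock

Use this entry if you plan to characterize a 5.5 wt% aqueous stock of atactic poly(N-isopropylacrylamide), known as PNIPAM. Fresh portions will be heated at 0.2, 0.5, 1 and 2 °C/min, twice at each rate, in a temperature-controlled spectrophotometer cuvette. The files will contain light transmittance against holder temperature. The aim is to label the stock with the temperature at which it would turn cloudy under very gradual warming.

The usual approach is to read the cloud point from a heating curve. Its flaw is that this solution's cloud point rises with heating rate, so a single fast ramp reads high. The standard remedy is to extrapolate to zero rate.

An assumption that fast ramps read high fails for a different measurement on the same solution. In a cup-and-bob rheometer, the upturn in elastic stiffness comes at a lower recorded temperature at 1–2 °C/min than on slow ramps, so a downward correction adds to the error. Other labs' findings on that shift are divided, and rheometer users should test it with their own fixture. This entry measures turbidity, for which the ordinary upward trend holds and the standard remedy is right.

1. Blank the instrument with water, and keep the wavelength and path length constant. Both affect how much light a cloudy sample transmits.

2. Let each fresh portion settle in a capped cuvette at the same starting temperature, well below clouding. This gives every run the same history and limits evaporation.

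3. Record the eight planned ramps. The spread of rates defines the trend, and the duplicates show the scatter.

4. Scale each curve to its clear baseline and apply one cloud-point criterion, such as the fall to 50% transmittance. Changing the criterion would move the answer independently of rate.

5. Plot cloud point against heating rate r. Over the range where the plot is straight, fit T(r) = T₀ + br, where b is the slope. The intercept T₀ estimates the cloud point at vanishingly slow heating.

6. Record the intercept's uncertainty, along with the concentration, wavelength and criterion, so that later stocks can be compared on the same basis.

Write T₀ on the label as the cloud point extrapolated to zero heating rate.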